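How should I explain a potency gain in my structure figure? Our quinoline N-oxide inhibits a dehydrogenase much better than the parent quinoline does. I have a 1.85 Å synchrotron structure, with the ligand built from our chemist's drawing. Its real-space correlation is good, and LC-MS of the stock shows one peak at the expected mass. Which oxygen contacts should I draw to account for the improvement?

Best answer: Normally you would measure contacts straight from the model, but that assumes the oxygen stayed where your chemist put it. In quinoline N-oxides it can shift onto a ring carbon, apparently during collection. The likeliest product, a 2-quinolone, has the same mass, an oxygen about 2.6 Å away, and a nitrogen that donates a hydrogen bond. Overall correlation can stay good with the wrong isomer. The evidence is too thin to give a frequency, so check your own map.

Delete the ligand and nearby waters and compute a simulated-annealing omit map. Establish the ring's orientation from its outline and substituents, then see where the oxygen protrudes. If it may be on carbon, give each isomer its own restraints and run identical refinements. Prefer the one with cleaner local difference density, an oxygen B-factor resembling the ring's, and sensible partners.

If oxygen sits on nitrogen, draw its contacts. If it sits on carbon, deposit that species, report what you added, and do not credit those contacts for the potency. If you cannot tell, keep the N-oxide and qualify the caption.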